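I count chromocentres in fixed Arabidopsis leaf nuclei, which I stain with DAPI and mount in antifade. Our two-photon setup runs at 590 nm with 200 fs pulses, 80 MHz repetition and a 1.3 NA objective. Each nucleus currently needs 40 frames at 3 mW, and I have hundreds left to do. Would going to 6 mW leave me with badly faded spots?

Probably not. The cubic rule predicts eightfold faster fading, but fixed DAPI under such conditions should fade only two to four times faster. Signal rises by about 2^1.7, so roughly 13 frames will match your present counts. Bleaching per finished image is the fading increase divided by the signal increase, about 0.6–1.2 times today's. Plan for the higher value. The evidence is slender, so measure fading rate divided by signal on fresh nuclei at 3, 4.5 and 6 mW, then confirm that matched-count images give consistent chromocentre counts.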